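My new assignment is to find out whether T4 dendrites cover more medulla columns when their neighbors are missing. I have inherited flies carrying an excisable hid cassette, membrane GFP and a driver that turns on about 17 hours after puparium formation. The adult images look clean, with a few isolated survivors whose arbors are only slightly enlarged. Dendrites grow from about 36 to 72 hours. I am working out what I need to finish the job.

The usual approach is to switch hid on shortly before growth and verify the kill in adults, but that cannot tell me when the neighbors vanished. Making enough Hid, dying and being cleared can take days. With this onset, I should provisionally expect half their membrane signal to remain at 72 hours. My survivors may have grown up crowded.

I need a second driver starting near pupariation, with the heat shock placed after the cells emerge but before it activates. I may get fewer isolated survivors, so I will set extra crosses.

Both drivers could look identical in adults, and my estimate of the lag is only loosely supported. I will therefore dissect at 36, 54 and 72 hours too. Each brain gives R, its mean GFP over mean neuropil counterstain in a fixed region and depth. Loss is 1 − mean R(ablated) / mean R(age-matched control).

I will rely on the driver leaving the least during growth, once I have checked layers and input targeting. If its survivors span more columns, slow removal probably hid part of the effect.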